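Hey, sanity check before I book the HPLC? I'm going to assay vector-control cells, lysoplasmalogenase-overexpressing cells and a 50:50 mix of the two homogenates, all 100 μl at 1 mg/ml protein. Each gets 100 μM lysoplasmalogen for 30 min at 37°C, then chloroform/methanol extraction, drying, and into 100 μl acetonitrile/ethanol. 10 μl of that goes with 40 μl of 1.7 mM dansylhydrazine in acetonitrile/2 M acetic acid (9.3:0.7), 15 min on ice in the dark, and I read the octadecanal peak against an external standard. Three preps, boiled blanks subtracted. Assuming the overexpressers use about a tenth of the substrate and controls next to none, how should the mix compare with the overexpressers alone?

Lysoplasmalogenase cleaves the vinyl ether bond to release one fatty aldehyde per substrate molecule, and dansylhydrazine converts that aldehyde into a fluorescent hydrazone. While substrate is barely depleted and the label is in excess, the peak tracks the amount of enzyme.

You start with 10 nmol substrate, so the overexpressers make about 1 nmol aldehyde, assuming the substrate has the C18 chain that yields octadecanal. Using only a tenth keeps you close to initial rate. The 10 μl aliquot holds at most about 0.1 nmol of that product against 68 nmol dansylhydrazine, so there is plenty of label.

Acid can also cleave vinyl ethers, which made me consider the leftover substrate in the labelling step. However, that is only about 0.14 M acetic acid in mostly acetonitrile, on ice for 15 minutes, which is very mild. Your boiled blanks also contain nearly the same amount of unused substrate, so any small contribution subtracts out.

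The mix should give about half the blank-corrected signal of the overexpressers alone. It contains 50 μg of their protein instead of 100 μg, and the control half adds next to nothing. Expect roughly 5% conversion, or 0.5 nmol per reaction, which is about 0.17 nmol/min/mg total protein versus 0.33. Landing at the average of the two separate homogenates would mean their activities are additive, with no sign of an inhibitor or activator in either. Go ahead and book it.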